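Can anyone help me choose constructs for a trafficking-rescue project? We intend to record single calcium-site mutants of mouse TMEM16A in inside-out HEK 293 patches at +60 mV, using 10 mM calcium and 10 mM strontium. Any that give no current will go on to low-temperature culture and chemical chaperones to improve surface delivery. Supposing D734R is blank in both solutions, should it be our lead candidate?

No. D734R already reaches the membrane and can open. It is blank in those solutions because calcium and strontium fail to activate it. Your selection rule would mistake that for failed delivery, and even a treatment that put more channels on the surface could look useless with the same readout.

Add a cadmium step before choosing candidates. Although wildtype needs roughly a thousand times more cadmium than calcium, millimolar cadmium gives robust D734R currents. Dissolve CdCl₂ to 10 mM in 140 mM NaCl and 10 mM HEPES, pH 7.2, omitting all chelators. Perfuse the cytoplasmic side of each silent patch at +60 mV, and make sure that any current washes off and is lacking in untransfected controls.

A response shows that working channels are at the surface. It doesn't count them, since 10 mM may not saturate a mutant. Failure to respond doesn't prove a delivery defect either, so send those constructs for a direct measurement such as surface biotinylation. Take D734R off the list of presumed delivery failures, and reserve the rescue work for mutants with a demonstrated shortage at the surface.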